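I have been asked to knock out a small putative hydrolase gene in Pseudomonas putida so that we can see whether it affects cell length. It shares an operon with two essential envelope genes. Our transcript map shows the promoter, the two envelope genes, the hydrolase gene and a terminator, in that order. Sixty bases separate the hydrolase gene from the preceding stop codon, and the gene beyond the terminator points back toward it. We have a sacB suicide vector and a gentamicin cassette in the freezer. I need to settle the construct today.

The target comes last in the transcript, so both essential genes are transcribed before the polymerase reaches it.

I would worry if they followed it. Even an in-frame deletion can remove an internal promoter or destabilize the message, leaving essential genes downstream underexpressed. Counterselection then returns only wild type. At such a locus, especially if deletion had failed in a relative, I would use a permanent resistance cassette with its own promoter pointing along the operon. Here no essential gene lies downstream for that promoter to support. I will make the usual unmarked in-frame deletion, which also leaves gentamicin free for later use.

1. I will amplify two arms of about 700 bases each. Equal lengths help balance recombination on the two sides.
2. I will join them so that a few codons from each end of the target remain in frame, leaving the preceding gene and the terminator intact.
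3. I will clone the joined arms into the sacB vector and sequence the insert.
4. I will introduce the plasmid, select for its backbone marker and confirm integration by PCR.
5. I will grow several independent integrants without antibiotic, plate them on sucrose and keep colonies that have lost the marker.
6. I will screen about twenty with primers outside the arms. If the deletion has no fitness cost, roughly half should ideally carry it.
7. I will sequence the junction and use an internal primer pair to confirm that no intact copy remains.
8. I will measure cell length in the mutant and its parent at the same growth stage, each carrying an empty vector, alongside the mutant with the hydrolase gene supplied in trans.

If the length changes and that gene alone restores it, I can assign the effect to the hydrolase. I can order the primers this afternoon.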